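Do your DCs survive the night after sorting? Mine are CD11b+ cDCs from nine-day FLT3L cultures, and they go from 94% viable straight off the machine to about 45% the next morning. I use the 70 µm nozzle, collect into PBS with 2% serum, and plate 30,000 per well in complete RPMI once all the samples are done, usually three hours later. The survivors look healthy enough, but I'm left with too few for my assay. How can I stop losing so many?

Some overnight loss is normal for sorted cDCs, but you should be able to beat 45%. My best bet is stress from the 70 µm nozzle, compounded by three hours in PBS. Viability straight after sorting misses cells that will die later.

I'd make these changes together:

1. Use the 100 µm nozzle at about 20 psi, with a low flow rate.
2. Collect into cold complete RPMI with 20 to 50% serum, in serum-coated polypropylene tubes.
3. Spin each sample at 300 g for 5 to 7 minutes and plate it as it finishes.
4. Add back 100 ng/ml FLT3L, since they've just lost their growth factor. GM-CSF at 5 to 10 ng/ml often supports survival better, but changes their phenotype.
5. Plate 50,000 to 100,000 per round-bottom 96-well, or keep 30,000 and use 100 µl.

To find the culprit, plate stained, unsorted cells alongside and count live CD11b+ cDCs the next morning. If only the sorted cells die, blame the sort or the wait. If both die, look at the medium and density.

Should losses stay high, switch to magnetic negative selection or start the assay on sort day. Also check which cells are dying, since about half this gate can be CD115+ CX3CR1+ precursors, which prime T cells poorly and may survive less well overnight. Sort and plate them separately from the double-negative cDC2s, and base your assay numbers on the cDC2s.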